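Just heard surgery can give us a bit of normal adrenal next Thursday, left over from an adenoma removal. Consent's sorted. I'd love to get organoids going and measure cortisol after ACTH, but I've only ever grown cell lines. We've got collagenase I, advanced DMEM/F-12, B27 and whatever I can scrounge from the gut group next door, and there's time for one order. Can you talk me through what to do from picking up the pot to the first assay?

I'd aim for small floating aggregates and an ACTH test within a week, since adult adrenal cells make cortisol readily but expand only briefly. Order ACTH(1-24), a cortisol ELISA suitable for culture medium, DNase I, FGF2, FGF7, FGF10 and ultra-low attachment plates (U-bottom and 24-well). Borrow Y-27632, Primocin, forskolin and the gut group's medium supplements.

1. Ask whether the adenoma secreted cortisol, because the neighbouring cortex may then be atrophic and respond weakly.
2. Collect the tissue in cold medium on ice, never formalin, and start within two hours in a class II cabinet.
3. Trim away fat and grey medulla, keeping the capsule and yellow-brown cortex. Fix a sliver and mince the rest to 1 mm.
4. Digest in 2 mg/mL collagenase I with 0.1 mg/mL DNase at 37°C for 30 to 60 minutes, pipetting every ten. Stop at small clusters.
5. Strain at 100 µm, wash twice at 300 × g for five minutes and count. Check the floating layer before discarding it, as lipid-rich cortical cells can float.
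6. Seed about 10,000 cells per U-bottom well in 150 µL advanced DMEM/F-12 with HEPES, glutamine, B27, Primocin and 2 to 5% FBS, adding 10 µM Y-27632 for two days. Plate some in ordinary wells as insurance against poor aggregation.
7. To grow spare cells, seed 30,000 per well in the 24-well plate. Replace the FBS with 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01, 5 µM Y-27632 and, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). Skip the gut group's Matrigel, as these cells assemble by clumping together, and in domes they tend to grow adherently and get lost at passaging. Use them by passage three, after which growth slows.
8. Change half the medium every two days, leaving the floating cells behind. Aggregates should form in two to four days.
9. Around day five, wash gently and give vehicle, 10 nM ACTH or 10 µM forskolin for 24 hours, with four wells each. Leave out B27, which contains corticosterone and progesterone, and include a cell-free blank.
10. Freeze the supernatants at −80°C and assay several dilutions.

Expect roughly a doubling or more. A response to forskolin alone points to the peptide or its receptor, while no response to either suggests unhealthy cells or too little cortex. ACTH sticks to plastic, so freeze single-use aliquots with 0.1% BSA.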